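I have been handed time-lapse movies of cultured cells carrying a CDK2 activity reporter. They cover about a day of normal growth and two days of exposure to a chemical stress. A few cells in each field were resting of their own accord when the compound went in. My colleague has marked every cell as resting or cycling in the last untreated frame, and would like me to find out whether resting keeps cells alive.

What catches my eye is that the labels stop at dosing while the cells have two more days to change state. Stress can send anywhere from a small minority to nearly all cycling cells into quiescence. If four fifths switch and are equally protected, a 50-point advantage would look like 10.

So I need the reporter ratio through the final frame, daughters included. I will separate lineages that were low at dosing, those that went low later, with or without dividing, and those that stayed active. Each gets its own survival curve, and I will count how many switched.

Cells that die early never get to switch, which flatters the switchers. I should therefore also group the cells still alive once most switching is over and compare deaths from then on, disregarding any terminal dip in signal.

Then I will request p21 knockouts, which lack spontaneous quiescence, under stress and vehicle. Extra stress-specific death would support protection, though p21 does other things.

Evidence for this approach comes from one epithelial line. If switching proves rare here, my colleague's two labels will do.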